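Can simply growing cells undo an experiment? Microbiologists test whether bacteria need a mutation to use a food by reversing that mutation. If the starter culture contains the food, however, new mutants able to exploit it probably multiply, and the original mutation looks unnecessary. Any growth before a test gives cells without the intended handicap a chance to take over.

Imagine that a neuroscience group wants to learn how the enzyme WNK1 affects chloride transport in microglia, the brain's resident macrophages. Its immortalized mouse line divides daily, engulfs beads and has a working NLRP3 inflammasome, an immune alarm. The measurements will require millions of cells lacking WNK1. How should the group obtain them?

Growing millions from one edited cell would be this group's starter culture, and the alarm could supply the pressure, as the food does for bacteria. WNK1 counters the ion loss that trips it. In other immortalized mouse macrophages, cells lacking WNK1 appear to be weeded out, probably because the alarm makes them self-destruct. The group might recover only cells retaining the enzyme and wrongly declare it essential for growth.

In those macrophages, starting without NLRP3 or its partners ASC or caspase-1 lets about a fifth of clones emerge as complete knockouts. Microglia may differ, so the group should edit normal and ASC-deficient versions side by side, checking 30–40 clones each for gene and protein loss. If the suspicion holds, the deficient version should supply the knockouts. If the alarm must stay, grow cells with a Wnk1 gene removable by drug-activated Cre recombinase, trigger deletion for 48 hours, and measure promptly without cloning.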